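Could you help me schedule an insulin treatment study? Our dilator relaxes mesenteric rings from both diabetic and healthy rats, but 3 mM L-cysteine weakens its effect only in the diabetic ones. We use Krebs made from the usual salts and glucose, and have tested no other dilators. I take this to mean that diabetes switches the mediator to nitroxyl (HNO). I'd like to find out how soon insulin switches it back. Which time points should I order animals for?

Hold the order until you know there is a switch to reverse. In Krebs lacking a chelator, even the HNO donor Angeli's salt can give your pattern, with cysteine inhibiting it in diabetic arteries and hardly at all in healthy ones. Your diabetic inhibition stands, but your healthy result is inconclusive.

First, repeat both groups with 26 µM EDTA throughout, which should restore the missing inhibition of a true donor. This rests on evidence from a single donor, so run Angeli's salt beside your dilator in each group, with and without 3 mM cysteine given five minutes ahead.

Next, obtain confidence intervals for the fall in maximum and for control pEC50 minus cysteine pEC50. Either effect counts.

If both dilators are now inhibited in both groups, HNO is supported in each, though unproven, and the case for a switch disappears. If healthy rings show inhibition of neither, fix the assay. Choose insulin time points only if your group difference survives with working controls, and budget for Angeli's salt at every one.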